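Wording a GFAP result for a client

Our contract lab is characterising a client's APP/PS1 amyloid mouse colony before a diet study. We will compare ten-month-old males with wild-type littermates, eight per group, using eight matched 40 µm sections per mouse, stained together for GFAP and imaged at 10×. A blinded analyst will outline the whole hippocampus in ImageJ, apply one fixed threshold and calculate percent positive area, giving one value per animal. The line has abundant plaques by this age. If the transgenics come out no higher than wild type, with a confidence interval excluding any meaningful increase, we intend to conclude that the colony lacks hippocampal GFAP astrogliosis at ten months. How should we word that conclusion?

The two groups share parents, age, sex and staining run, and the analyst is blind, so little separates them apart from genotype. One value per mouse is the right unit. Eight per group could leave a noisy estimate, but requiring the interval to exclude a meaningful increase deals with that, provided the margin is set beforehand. Must a response around plaques raise the average for the whole hippocampus? That depends on the tissue between them. Healthy hippocampal astrocytes already express plenty of GFAP, so coverage has room to fall in some places while rising in others. An evenly stained section and a sparse one dotted with reactive clusters could return the same, perfectly accurate number.

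That this really happens is a matter of observation, which the design alone wouldn't tell you. Plaque-bearing mice can have lower total coverage than wild type alongside clearly greater clustered coverage. Labs differ, with most seeing higher totals, and support for the reversal is thin, so test it in these animals. Size-filtering your thresholded masks with Analyze Particles separates the large clusters without further staining.

Write: "Whole-hippocampus GFAP coverage was not meaningfully higher than in wild-type littermates (difference X, 95% CI Y to Z)." Calling that an absence of astrogliosis risks missing a focal response, so compare clustered and total coverage by subregion before concluding more. Check on blinded overlays that the filter keeps clusters and removes most single astrocytes.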